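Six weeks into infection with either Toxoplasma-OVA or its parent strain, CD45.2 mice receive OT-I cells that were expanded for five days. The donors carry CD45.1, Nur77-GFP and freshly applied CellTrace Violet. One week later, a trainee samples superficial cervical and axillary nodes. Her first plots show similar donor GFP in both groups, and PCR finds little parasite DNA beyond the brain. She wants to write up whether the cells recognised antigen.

Such data arise from two different processes. GFP rises with signalling and then fades, whereas violet dye halves at each division and is never replenished.

**Question 1. Does matching GFP exclude recognition?**

It does not. Previously expanded cells can have matching GFP after a week although complete dye loss is about four to six times commoner with antigen. Decay, culture carryover and antigen-independent induction are possible explanations. The evidence covers one model and time point, so test the reporter against parental infection in each setup.

**Question 2. What should she calculate?**

She should gate on CD45.1, define dye-negative using host CD8 cells, and find 100 × dye-negative donors / total donors. Within each node type, she subtracts the parental mean from the OVA mean. A positive difference across repeat experiments demonstrates antigen-dependent stimulation.

**Question 3. Can axillary nodes supply the baseline instead?**

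They cannot, as non-draining nodes may show just as much division despite the PCR result. Antigen might linger from acute infection, or divided cells might arrive from elsewhere.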